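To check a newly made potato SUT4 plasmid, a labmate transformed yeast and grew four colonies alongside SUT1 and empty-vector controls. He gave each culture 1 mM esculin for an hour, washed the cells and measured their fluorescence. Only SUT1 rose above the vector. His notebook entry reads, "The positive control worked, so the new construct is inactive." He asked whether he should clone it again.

Recloning is premature, because a perfectly good potato SUT4 plasmid can produce this very result. The customary 1 mM suits high-affinity SUT1. SUT4 probably spends most of its time unoccupied at that level, and its small uptake gets lost in the background altogether. Picking more colonies would repeat the same blind spot.

He should keep his transformants and repeat the assay at 8 mM esculin. Each pellet needs 200 µL of that solution, made in 25 mM phosphate at pH 5, followed by an hour's shaking at 30 °C. He should spin at 1,300 × g for five minutes, wash twice and calculate fluorescence per OD600. The vector cells must also receive 8 mM, since their signal may climb. Any excess is credible as sucrose transporter activity if 20 mM sucrose partly blocks it while glucose and sorbitol barely do.

This dose is no proven optimum, and not every lab sees the same behaviour, so he should confirm it with a short dilution series. If every concentration fails, radiolabelled sucrose should precede any verdict of inactivity.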